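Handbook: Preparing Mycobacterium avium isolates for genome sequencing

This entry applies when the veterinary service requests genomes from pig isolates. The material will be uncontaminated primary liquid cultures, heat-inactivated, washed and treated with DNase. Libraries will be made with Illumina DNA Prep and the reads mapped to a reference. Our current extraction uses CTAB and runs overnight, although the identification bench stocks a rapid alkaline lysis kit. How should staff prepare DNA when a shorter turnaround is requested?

Reads come from tagmenting double-stranded DNA, so alkaline lysis looks unsuitable. Yet cleaned GenoLyse extracts of tuberculosis cultures map about as well as CTAB extracts. That evidence is limited, and M. avium needs its own check.

1. Split a few cultures, including a low-yield one, between CTAB and GenoLyse to allow direct comparison. Don't substitute Xpert buffer, whose heated tuberculosis extracts fail library preparation even at high yield.
2. Lyse cells from 5 mL, extending the 95°C incubation to 10 minutes. Keep lysate and pellet together until precipitation, and omit nothing, since nobody knows which steps are dispensable.
3. Spin at 21,000 × g for 10 minutes. Precipitate the DNA from 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol, at −20°C for an hour.
4. Spin for 10 minutes at 4°C, wash with 70% ethanol, dry, and dissolve in 20 µL of water. Purify with an equal volume of AMPure XP beads.
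5. Run a PCR suited to this species, and troubleshoot absent bands. Otherwise, make libraries with 10 cycles and sequence, because bands don't guarantee mapping.
6. Switch only if mapping and depth per read match or beat CTAB.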